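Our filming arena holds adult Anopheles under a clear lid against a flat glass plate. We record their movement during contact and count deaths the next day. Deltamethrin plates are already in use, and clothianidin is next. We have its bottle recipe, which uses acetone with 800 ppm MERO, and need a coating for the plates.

Death counts arise from what mosquitoes pick up, which depends on both formulation and surface. Plain-acetone doses transfer roughly by area, but MERO-dependent insecticides can lose about 10–200-fold in potency on tiles, and choosing glass does not restore it.

1. Fix MERO first, trying 2000 ppm, because clothianidin on tiles responds strongly to it.
2. Include MERO-only plates to confirm tolerance.
3. Titrate susceptible adults fivefold from 500 to about 0.006 mg/m², since the bottle dose may kill almost none.
4. Repeat with fresh coatings, because these ranges rest on little evidence.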